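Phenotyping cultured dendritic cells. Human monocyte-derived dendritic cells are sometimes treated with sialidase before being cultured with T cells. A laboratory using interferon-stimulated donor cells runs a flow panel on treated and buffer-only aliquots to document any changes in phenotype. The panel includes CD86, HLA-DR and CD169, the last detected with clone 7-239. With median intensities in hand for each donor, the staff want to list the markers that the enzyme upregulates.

CD169 stands out in this panel because it binds the very sugars that the enzyme removes. Sialic acids on the same cell can hide it from 7-239, even though that antibody binds in the nanomolar range. A gain in staining is therefore insufficient grounds for listing CD169 as upregulated.

Judge abundance with clone 7D2, which is likewise ligand-blocking but responds little to desialylation. Confirm that MAL-II staining has fallen, titrate both clones on both aliquots, and stain in separate tubes. For each donor and clone, divide the background-corrected treated median by the corresponding buffer median. Then divide the 7-239 ratio by the 7D2 ratio. A result consistently above one, with little movement in 7D2, points to unmasking. Increased GM3 liposome binding that CD169 blockade prevents strengthens that reading. A substantial rise with both clones calls for surface biotinylation and immunoblotting.

These expectations come from limited work in an overexpressing mouse line. Primary dendritic cells need their own validation, and those with little masking may show no shift.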